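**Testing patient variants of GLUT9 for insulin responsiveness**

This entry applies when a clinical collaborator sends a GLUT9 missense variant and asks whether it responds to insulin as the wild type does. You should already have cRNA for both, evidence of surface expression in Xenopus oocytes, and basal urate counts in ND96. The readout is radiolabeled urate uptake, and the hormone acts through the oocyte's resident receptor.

1. **Prepare potassium-free assay buffer.** Use 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, adjusted to pH 7.4. This matters most, because ND96's 2 mM K⁺ can flatten severalfold stimulation and reorder constructs.
2. **Rinse after expression.** Use the new buffer for insulin (30 minutes, 50 nM to 1 μM) and uptake (60 minutes, 25°C), so potassium never returns. Verify linearity, since a plateau understates stimulation.
3. **Retain an ND96 arm.** Give both arms untreated and water-injected oocytes, because baselines do not transfer between buffers.
4. **Record S/B and S − B.** S and B are stimulated and basal uptake after background subtraction. A variant whose baseline rises more without K⁺ can look impaired by ratio despite a normal increment.
5. **Verify the pathway.** Phospho-Akt should climb, and 50 μM LY294002 should largely prevent stimulation. Run the inhibitor alone too, as it reduces resting uptake.
6. **State the buffer in the report.** These artificial conditions cannot establish the size of a defect in patients.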